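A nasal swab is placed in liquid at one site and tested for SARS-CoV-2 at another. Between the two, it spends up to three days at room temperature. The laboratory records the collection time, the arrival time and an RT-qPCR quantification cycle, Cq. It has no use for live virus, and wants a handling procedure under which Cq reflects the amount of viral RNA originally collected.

Most people would ship in transport medium and digest with proteinase K on arrival. To see the weakness, suppose nasal RNases destroy targets at rate k. After time t, N = N₀ × exp(−kt) copies remain. Each halving ideally costs one cycle, so ΔCq = kt/ln 2.

Nothing done on arrival changes the accumulated kt. With the journey fixed, we must lower k from the start, which suggests having a protease waiting in the tube to digest the RNases. That requires an enzyme that survives storage, and dilute proteinase K does, even in unbuffered water. It also removes any need to uncap before heating.

The procedure follows. Supply 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K, made within about two weeks, and collect directly into it. By day three, incubate the sealed tube for 30 minutes at 37°C and another 30 at 75°C, then extract. Assume it remains infectious until that heating is validated.

This argument does not establish the gain over later addition, which is unmeasured. Check that Cq stays flat in spiked nasal fluid at your worst shipping temperature, then confirm performance with paired patient swabs.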